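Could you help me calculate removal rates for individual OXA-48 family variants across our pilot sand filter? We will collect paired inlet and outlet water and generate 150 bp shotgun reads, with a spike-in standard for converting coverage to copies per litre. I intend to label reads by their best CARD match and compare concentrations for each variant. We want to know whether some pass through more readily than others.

Settle which variants exist before dividing their concentrations. Nearly identical references tie for short reads, so one gene can acquire several names. In CARD v3.1.4, reads that assemble into OXA-4 go largely to its shortened copies OXA-33 and OXA-140, which perhaps benefit from the software's tie-breaking. Your family may or may not behave similarly.

1. Align the references you hit against the OXA-48 family, compare lengths and identity, and find the complete alleles containing any short entry.
2. Assemble inlet and outlet separately. Compare complete genes with the references, checking coverage and second-best hits.
3. Before trusting a name reached only through step 1, run simulated 150 bp reads from that candidate and each close relative through your pipeline separately. If only the candidate produces the short labels, try pooling them under it, counting reads once and recording the labels.
4. Calculate log removal as log10(inlet copies per litre / outlet copies per litre), using identical groupings on both sides.

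Give variant rates where complete genes or reads across distinguishing positions support the variant. For the rest, give OXA-48 family removal, mentioning any candidate that passed step 3.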